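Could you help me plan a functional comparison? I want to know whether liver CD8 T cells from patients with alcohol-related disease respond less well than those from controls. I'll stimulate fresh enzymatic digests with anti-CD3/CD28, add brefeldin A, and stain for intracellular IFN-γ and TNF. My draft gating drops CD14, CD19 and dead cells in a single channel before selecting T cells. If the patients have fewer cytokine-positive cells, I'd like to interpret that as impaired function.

Some genuine CD8 T cells in human liver carry CD14, and they mount strong IFN-γ and TNF responses when stimulated. Your draft would therefore remove good responders before you measured them. In fresh digests the usual share is slightly below a tenth, but it nears half in some people, so you cannot count on equal losses in your two groups. An apparent difference in function could partly reflect who lost more cells at the gate.

I would proceed as follows.

First, take CD14 out of the exclusion channel and put it on a separate fluorochrome. Do this before collecting data, because pooled signals can't be reliably untangled afterwards. Avoid HLA-DR, CD36, TLR2 and TLR4 as replacements, since each is enriched on the same T cells.

Second, run stimulated and unstimulated wells for each donor, and block Fc receptors before adding the staining antibodies.

Third, identify live CD45+CD3+CD8+ cells of lymphocyte size that are negative for CD4, CD19 and CD56. Be strict about singlets, as a T cell stuck to a monocyte will also appear positive for both CD3 and CD14.

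Fourth, view CD14 within that population, with a fluorescence-minus-one control defining where positivity begins.

Fifth, pilot this on a few livers from each group. The abundance of these cells differs from lab to lab, so you need your own figure. From the same files, calculate CD8 frequency and the percentages positive for IFN-γ and TNF, with and without CD14 exclusion. How far exclusion moves the overall cytokine result isn't established, and this comparison will show you its effect in your assay.

Finally, record each donor's CD14-positive fraction alongside the cytokine data. Base your conclusion about impairment on all the gated CD8 T cells, including those bearing CD14.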